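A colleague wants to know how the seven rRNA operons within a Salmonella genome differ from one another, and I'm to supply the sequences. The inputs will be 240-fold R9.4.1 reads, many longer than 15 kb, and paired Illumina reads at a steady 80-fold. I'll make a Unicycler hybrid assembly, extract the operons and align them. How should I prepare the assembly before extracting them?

The regions we care about are the ones where my most accurate evidence is least informative. A product can be excellent overall and still have its remaining faults gathered where the finishing tool works badly. Then a cruder tool that reaches those places may be worth using, even if it makes the overall score much worse for a while.

A short read from inside one operon often fits the others equally well, whereas a long read anchored in flanking sequence belongs to just one. With short-read polishing alone, I could leave one copy carrying another's base, and we'd misjudge how alike they are. Medaka uses the long reads, and mostly adds homopolymer indels that short reads can remove. This division of labour probably explains its benefit, although the explanation is untested and doesn't guarantee any particular operon.

Across the genome, I can expect several dozen errors from NextPolish alone and about six if medaka precedes it, despite a temporary rise into the thousands. So I'll run medaka once on the Unicycler output, choosing the model for our basecaller, and then give it four rounds of NextPolish. Only then will I extract the operons, checking each copy along its whole length against long reads anchored in its flanks before handing them over, since NextPolish can itself leave errors in repeats or erase a real difference between copies.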